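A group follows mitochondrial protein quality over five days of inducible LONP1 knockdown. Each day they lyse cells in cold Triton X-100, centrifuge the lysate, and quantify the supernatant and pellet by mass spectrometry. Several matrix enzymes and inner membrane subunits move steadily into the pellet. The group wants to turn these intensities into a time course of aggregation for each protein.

Start from what sediments. A protein's total, T, comprises extracted material, S, resistant aggregates, A, and dispersible material, D, such as loose assemblies or incompletely dissolved membrane. Mild detergent leaves both A and D in the pellet, so the measured share is

U = (A + D)/T.

A rising U could reflect either term, and replication cannot separate them. For membrane subunits, D can dominate.

A second measurement must therefore remove D. Halve each fresh lysate and sonicate one half in its detergent before centrifugation, starting with eight 5-second pulses on ice. Spin both at 20,000 × g for 15 minutes at 4°C. Using intensities scaled to equal lysate amounts, pellet/(pellet + supernatant) for the sonicated half gives

R ≈ A/T, and hence U − R ≈ D/T.

This requires a power at which a known aggregate stays pelleted while SOD2 and VDAC are extracted.

Plot both shares daily. An R above the uninduced value supports aggregation. Report U − R as sonication-sensitive material of unknown folding state. Few proteins have been examined this way, so measure the difference for each one.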